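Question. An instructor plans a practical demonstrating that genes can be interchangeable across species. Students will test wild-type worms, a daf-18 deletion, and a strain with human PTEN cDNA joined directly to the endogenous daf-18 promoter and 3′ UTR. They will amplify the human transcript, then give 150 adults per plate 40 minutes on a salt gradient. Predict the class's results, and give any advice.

Model answer. The demonstration relies on borrowed control elements to supply a working amount of another species' protein. Such elements can produce RNA without producing enough activity, in which case a compatible protein appears incompatible.

PTEN between the daf-18 flanks gives this misleading result, possibly because protein levels are low. Students should detect the transcript, yet see the humanized worms avoid salt like the deletion, while wild type approaches it. They would infer that the genes aren't interchangeable.

In fact single-copy PTEN can substitute, given the right construct. The instructor should use the native promoter followed by GFP::T2A, PTEN and the unc-54 3′ UTR, retaining the downstream selection cassette. No one component has been shown to be responsible, so all should be included. That strain should shift toward wild type, though perhaps only partway, and should be run beside both controls on replicate plates.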